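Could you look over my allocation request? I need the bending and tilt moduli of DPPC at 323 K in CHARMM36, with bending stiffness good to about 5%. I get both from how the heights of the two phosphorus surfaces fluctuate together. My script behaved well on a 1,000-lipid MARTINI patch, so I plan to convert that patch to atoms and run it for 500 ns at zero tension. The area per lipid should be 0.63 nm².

Ask for at least 1,800 lipids. Leaflets move together only below a wavevector qd, which is about 1.1 nm⁻¹ in MARTINI but 0.82 nm⁻¹ in CHARMM36. Your fitting window, q < 0.9qd, therefore shrinks to 0.74 nm⁻¹.

With N lipids of area a, the side is L = √(Na/2), and q = (2π/L)√(i² + j²) for integers i and j. Your patch leaves only 0.35, 0.50 and 0.71 nm⁻¹ inside the window, however long it runs. You need more than three magnitudes because you must fit three parameters. The larger box supplies four.

From the leaflets' Fourier amplitudes, calculate C(q) = Re⟨h₊h₋*⟩ and fit

L²q⁴C/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴].

Leave qd free alongside the bending modulus κ and tilt modulus κθ. This sizing has had little testing, so recount using your fitted qd and enlarge if necessary.

Also request more time, since 500 ns will probably miss 5%. Budget a microsecond or more, and judge the error by comparing equal-magnitude wavevectors and varying the window.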